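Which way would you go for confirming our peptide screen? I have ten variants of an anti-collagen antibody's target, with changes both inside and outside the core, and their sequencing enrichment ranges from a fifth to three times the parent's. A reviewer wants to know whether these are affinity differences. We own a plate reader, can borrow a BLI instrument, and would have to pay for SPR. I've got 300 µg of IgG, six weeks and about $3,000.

I'd use solution competition ELISA on your plate reader for all ten, then BLI on a few. Competition largely avoids the avidity and display effects that can distort enrichment, and uses little antibody.

1. Order the parent, ten variants and a scrambled control at 95% purity, plus biotinylated parent. Match the screened sequences, without adding hydroxyproline. Allow roughly $1,500 to $2,200 and three weeks, depending on length.
2. Put biotinylated parent sparsely on streptavidin plates and find the lowest antibody concentration giving a reliable, linear signal, ideally below the Kd.
3. Equilibrate antibody overnight with twelve threefold peptide dilutions from about 30 µM, then capture free antibody for 10 to 15 minutes. Run duplicates on three days, with parent on every plate.
4. Report IC50 relative to parent, with confidence intervals, as relative apparent affinity. Concentration errors carry straight through, so ask for net peptide content.
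5. If funds allow, buy biotinylated versions of the best and worst variants and compare them with parent by BLI, using Fab made from about 150 µg of IgG. Intact IgG on peptide-coated sensors gives avidity-inflated values.

Pay for SPR only if the reviewer insists on absolute constants or BLI kinetics are too fast, using captured IgG and free peptide. Matching rank order supports affinity differences, even if the fold changes disagree. Changes outside the core can shift enrichment either way, and in PepSeq an added lone cysteine tends to lower it, so wait for the IC50s before attributing those shifts to affinity.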